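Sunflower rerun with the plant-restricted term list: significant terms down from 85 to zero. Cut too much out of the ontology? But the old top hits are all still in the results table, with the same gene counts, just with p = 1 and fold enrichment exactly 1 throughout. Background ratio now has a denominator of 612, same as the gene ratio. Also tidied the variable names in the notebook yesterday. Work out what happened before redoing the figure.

The background has almost certainly become my own gene list. Both ratios have a denominator of 612, so I'm testing the list against itself, which forces fold enrichment and p to 1. The old hits are still there with the same counts, so the plant restriction didn't cut them out.

Yesterday's renaming is the likeliest cause, with the background argument now pointing at the study list or its variable overwritten. The other candidate is that I built the restricted gene-to-term table from study genes only. Tools such as clusterProfiler intersect the background with that table, so even a correct background would shrink to 612.

To tell them apart, I'll count unique genes in the background and in the table just before the enrichment call. Both should be in the thousands. If the background is small, I'll reset it to all genes tested in the experiment. If the table is small, I'll rebuild it from the full sunflower annotation, filtering only by term. If both look right, I'll check their ID overlap and diff against the old notebook.

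Then I'll restart the kernel and run from the top with the original terms, which should recover the 85, before switching to the plant list. That count may shift with the changed annotations and multiple testing correction. Before redrawing, I'll add an assertion that the annotated background is larger than the study set.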